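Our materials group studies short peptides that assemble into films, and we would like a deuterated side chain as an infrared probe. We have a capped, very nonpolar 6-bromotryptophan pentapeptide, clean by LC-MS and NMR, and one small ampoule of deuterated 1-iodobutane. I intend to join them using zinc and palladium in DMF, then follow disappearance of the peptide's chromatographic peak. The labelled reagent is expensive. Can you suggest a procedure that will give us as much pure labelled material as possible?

The choice most likely to save your label is the solvent. A nonpolar peptide that assembles readily may dissolve poorly in DMF. Under those circumstances the coupling tends to stall while much of the peptide simply loses bromine. Your starting peak would shrink even as you made unlabelled material, and adding more precious iodide is unlikely to help.

Rehearse with ordinary iodobutane as follows.

1. Test the peptide at its intended concentration in three volumes of dry DMF to two of dry DMSO. Prepare a second sample at three to one, and keep it even if a little solid persists. Resist using DMSO alone. It dissolves these peptides and supports coupling, but usually delivers less product, possibly through metal coordination.
2. Activate the zinc dust with 2% aqueous HCl for roughly four minutes. Quickly wash it with water, ethanol, acetone and dry ether, then give it an hour under vacuum at 100 °C. Store it under argon and dry it for another half hour just before use.
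3. Bubble argon through each peptide sample for half an hour.
4. Put 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2 in each vial under argon. Follow with solvent, four to five equivalents of iodide and, last, the peptide.
5. Purge for five minutes, cap tightly and stir briskly at 40 °C for one to two days.
6. Cool, spin down the solids and run LC-MS. Measure separate 220 nm areas for product, bromide and debrominated peptide, found 78 Da under the bromine-79 starting mass. You want 80–90% product and less than 10% bromine loss. If you are far off, examine dissolution and dryness first.
7. Repeat the better reaction with the labelled iodide, isolate the product by reversed-phase HPLC, and verify it by mass and NMR.

Experience with these blends is limited, so let the rehearsal decide the ratio before you open the ampoule.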